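Changing one arginine in yeast's origin recognition complex, which marks where DNA replication starts, stops it from hydrolysing ATP. The mutant supposedly binds DNA normally. Under stringent conditions, however, it also loses the boost that ATP gives to binding, so experiments that use it make hydrolysis look too important.

Something similar happens when the stem of a membrane-anchored enzyme is swapped for a flexible linker, to learn whether its sequence matters. Very short or full-length linkers can reduce activity, possibly through misfolding, although an intermediate one preserves it. In both cases, the alteration breaks more than was intended, and the intended target takes the blame.

Now consider a job in RNA biology.

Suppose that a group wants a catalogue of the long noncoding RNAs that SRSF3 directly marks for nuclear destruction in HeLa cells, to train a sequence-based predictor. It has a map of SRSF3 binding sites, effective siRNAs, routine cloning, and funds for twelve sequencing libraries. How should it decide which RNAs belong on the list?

The tempting method is to remove the protein and list the bound RNAs that rise. But removal is an even broader change than a substitution or a swapped stem, and anything that the protein supports can fail with it. Marking RNAs corresponds to hydrolysis or stem sequence, while the capacity to destroy them corresponds to DNA binding or folding. Lose that capacity, and the catalogue admits bystanders.

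In HeLa cells, SRSF3 knockdown also depletes RBM7, ZCCHC8 and MTR4, which form NEXT, an adaptor that feeds the RNA-degrading exosome. Even a bound transcript may therefore accumulate indirectly. The group should blot for all three in every knockdown and control, and label rising RNAs as direct or indirect candidates. To support a direct role, it should mutate a candidate's SRSF3 sites and look for slower decay in undepleted cells, following both nuclear and cytoplasmic RNA because SRSF3 also assists export.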